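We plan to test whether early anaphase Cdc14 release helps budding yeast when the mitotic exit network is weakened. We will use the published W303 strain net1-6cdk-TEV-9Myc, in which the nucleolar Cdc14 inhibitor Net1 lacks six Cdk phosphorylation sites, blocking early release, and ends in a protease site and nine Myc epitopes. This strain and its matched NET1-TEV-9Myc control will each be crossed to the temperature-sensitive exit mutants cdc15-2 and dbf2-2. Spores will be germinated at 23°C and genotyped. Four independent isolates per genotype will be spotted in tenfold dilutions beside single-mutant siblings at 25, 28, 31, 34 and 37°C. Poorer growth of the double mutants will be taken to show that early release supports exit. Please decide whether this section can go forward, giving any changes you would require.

Your inference depends on whether the double mutants could grow poorly even if early release contributed nothing to exit.

A stray mutation from either parent could do that, but four independent isolates and sibling comparisons should expose an unlinked one. Germination at 23°C limits selection for suppressors, and the temperature series should catch a semipermissive window. General sickness from the Net1 allele would show in the single mutants. None of these calls for a change.

The tag is harder to dismiss. Your matched control shows what TEV-9Myc does to otherwise normal Net1, and that seems at first to settle it. However, the six substitutions are only ever tested on a protein that also carries this long extension. From what I know of the system, the exit network frees Cdc14 partly by phosphorylating Net1 itself, so the tagged protein is a target of the very pathway you are weakening. Wild-type Net1 might tolerate the extension while the six-site mutant becomes harder to release Cdc14 from, including in late anaphase.

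In that case, the tagged control would look normal, the Net1 single mutant would grow well with its exit network intact, and both double mutants would grow poorly. That is exactly the pattern you would accept as success. Every isolate would repeat it, because the tag and substitutions are inherited together, and using both cdc15-2 and dbf2-2 would not help, since they weaken the same pathway. I cannot say that this interaction occurs, but it is a credible risk that none of your genotypes can detect.

I would therefore approve the section once you add untagged net1-6cdk at the native locus, sequence-verified and compared with untagged NET1 in the same crosses and on the same plates. A growth assay has no need of the epitopes. If the defect persists without them, you can reasonably conclude that these Cdk sites support growth when exit is weakened, consistent with a role for early release. If it appears only with the tag, it should not be credited to early release.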